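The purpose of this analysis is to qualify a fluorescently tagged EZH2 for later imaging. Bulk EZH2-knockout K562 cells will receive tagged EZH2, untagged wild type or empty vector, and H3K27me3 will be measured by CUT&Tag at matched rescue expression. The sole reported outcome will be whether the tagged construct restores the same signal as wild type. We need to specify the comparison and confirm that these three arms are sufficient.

Two equal signals remain equal whichever baseline is subtracted. Empty vector does retain more H3K27me3 than catalytically dead rescue in bulk K562 knockouts, which matters when assigning percent activity to impaired variants. Our only question is whether one construct matches wild type, so no dead-rescue arm is needed. We will confirm that wild type raises the signal above empty vector, then compare tagged and untagged signals directly across replicates. We will accept the tag if the confidence interval for their difference lies within a preset equivalence margin.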